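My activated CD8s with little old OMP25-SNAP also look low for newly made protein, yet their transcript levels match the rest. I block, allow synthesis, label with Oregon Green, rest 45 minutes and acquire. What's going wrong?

My best bet is that these cells label normally, then lose signal during your rest. Activated CD8s with little old label clear mitochondria fastest, and lysosomes degrade the reporter and can quench Oregon Green within 30 to 60 minutes.

1. Skip the rest. Wash two or three times cold and acquire immediately, with SNAP-negative and freshly blocked controls for free dye. This best estimates synthesis. Chase aliquots at 37 °C for 30, 60 and 120 minutes with 20 nM bafilomycin A or vehicle, gating by division and old label. A growing gap that bafilomycin reduces indicates clearance. Shorten the synthesis window if loss is substantial.

2. If they start dim, test efflux, which could lower both labels. Split unblocked cells and label with or without verapamil, around 50 µM, from 15 minutes before labelling. Include a viability dye. If the gap closes, repeat your experiment with inhibitor during every label and block. Adding it afterwards won't recover missed labelling.

3. They may translate less. Matching transcripts don't guarantee matching synthesis, especially in smaller, quieter CD8s. If verapamil does nothing, compare cells matched for size and division number, and check global translation with a short OPP pulse.

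For an independent check, sort both populations and run an anti-SNAP blot. Similar protein despite different unblocked live staining at time zero points to dye access. In that case, try labelling after fixation and permeabilisation, which takes the pumps out of play.

Recheck your old-low gate too, since it partly selects for turnover and possibly efflux.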